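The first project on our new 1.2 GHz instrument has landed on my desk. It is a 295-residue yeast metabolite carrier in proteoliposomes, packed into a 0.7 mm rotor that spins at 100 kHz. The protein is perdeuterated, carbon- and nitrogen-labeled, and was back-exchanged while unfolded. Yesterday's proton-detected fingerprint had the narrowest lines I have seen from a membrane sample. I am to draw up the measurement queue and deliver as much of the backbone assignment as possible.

Most people would queue the six standard carbon-matching 3Ds and trust the magnet. But nearly 300 amides will still overlap in places, and those spectra group carbons solely by amide position. Similar carbon shifts then offer several neighbors for each uncertain group. I might get only a quarter of the chain automatically.

I will therefore reserve time now for the six and two more. After (H)CANH, quick trials will tell me whether this tiny rotor gives enough signal for 4D (H)COCANH and (H)(CO)CACONH, which keep CA and CO together in one peak. I will also try (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, since these 3Ds avoid carbon comparisons by connecting adjacent nitrogens. Then I will record one pair in full. That might double my coverage, whereas a second pair would probably add little.

Those proportions are poorly established, especially for this hardware and for liposomes. I will feed FLYA progressively more peak lists to see my own plateau, then verify its stretches and extend them by hand.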